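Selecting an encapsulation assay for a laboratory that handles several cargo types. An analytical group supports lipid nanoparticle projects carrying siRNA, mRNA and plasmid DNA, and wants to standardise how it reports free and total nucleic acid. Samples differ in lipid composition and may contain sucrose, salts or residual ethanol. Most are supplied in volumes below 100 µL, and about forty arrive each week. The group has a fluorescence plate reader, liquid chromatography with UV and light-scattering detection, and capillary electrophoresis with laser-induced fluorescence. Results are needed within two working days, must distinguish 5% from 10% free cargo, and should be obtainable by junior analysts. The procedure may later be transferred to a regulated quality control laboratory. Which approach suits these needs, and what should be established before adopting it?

A fluorescence plate assay with and without detergent is the best routine method, given the volumes, throughput and staffing. Use RiboGreen for RNA and PicoGreen for plasmid, starting with 0.5% Triton X-100 for lysis and triplicate wells at two dilutions. Report total concentration and percentage free, defined as dye-accessible cargo.

Establish the following before adoption:

1. Prepare cargo-matched standards with and without detergent, since both cargo and detergent affect response.
2. Confirm complete lysis for each lipid composition against an independent total, such as chromatography with UV detection after extraction. Low recovery may need warming to 37 °C or added heparin.
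3. Demonstrate dilution agreement and spike recovery of about 80–120% at the highest expected sucrose, salt and ethanol levels.
4. Show that samples at 5% and 10% free are distinguished across analysts and days, aiming for a standard deviation of one percentage point or less.
5. Fix mixing and reading times, since handling can cause leakage, and trend a control LNP on every plate.

Keep capillary electrophoresis for confirming new formulations and investigating discrepancies, as it can separate free from particle-associated cargo. Check that separation for each cargo by spiking, because pressure-assisted normal polarity can resolve free mRNA yet leave plasmid overlapping the stained particles. For plasmid, start with suppressed electroosmotic flow and reversed polarity (about −10 kV with 0.6 psi), which should bring free DNA out first. Chromatography with light scattering is better suited to size and aggregation questions.

For regulated transfer, validate each product under ICH Q2(R2). Locked calculations and predefined plate acceptance criteria, introduced now, will make that easier.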